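A few ragged scraps are all that electron microscopy shows of vimentin protein assembled with zinc. Yet the same mixture, viewed unwashed on glass, contains long, thick bundles. These probably fail to stay on the microscope grid. A preparation suited to ordinary structures can miss outsized ones.

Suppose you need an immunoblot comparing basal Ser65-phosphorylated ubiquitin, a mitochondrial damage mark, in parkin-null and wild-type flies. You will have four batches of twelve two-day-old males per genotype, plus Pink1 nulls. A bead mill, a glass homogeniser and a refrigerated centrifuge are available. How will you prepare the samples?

This target also belongs to atypical structures, which any selective collection risks leaving behind.

- **Bundles** correspond to the mutant's swollen, disrupted mitochondria.
- **Grid preparation** corresponds to mitochondrial enrichment, which probably sends them into discarded fractions.
- **Bare grids** correspond to the weak mutant signal in enriched samples, which falsely suggests little accumulation.

Unlike the microscopist, you can afford to dissolve the structures. Measure the mark in whole-animal lysate, solubilising before any pellet is thrown away. Bead-beat each batch three times for ten seconds in 180 µL of cold RIPA with protease and phosphatase inhibitors. After ten minutes on ice, clear twice at 21,000 × g. Load 30 µg, normalise to total protein, and confirm that the signal is absent from Pink1 nulls.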